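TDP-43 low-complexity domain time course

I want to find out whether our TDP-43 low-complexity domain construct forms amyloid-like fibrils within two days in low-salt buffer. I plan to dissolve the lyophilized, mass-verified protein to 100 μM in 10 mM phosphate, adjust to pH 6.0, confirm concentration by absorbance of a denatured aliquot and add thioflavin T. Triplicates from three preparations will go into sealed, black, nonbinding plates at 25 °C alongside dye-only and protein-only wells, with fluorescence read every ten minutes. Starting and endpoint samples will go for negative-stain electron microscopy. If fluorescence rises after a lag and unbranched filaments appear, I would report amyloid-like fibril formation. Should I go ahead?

At 100 μM and pH 6.0, this domain may well condense into droplets, and phosphate can encourage that by screening or bridging its positive charges. Droplets can scatter light and concentrate thioflavin T, so fluorescence alone would be ambiguous. However, we would expect condensation to give an early signal, and it would not by itself explain a delayed rise accompanied by new filaments. If fibrils grow out of droplets, they still answer our question.

The lyophilized powder could bring residual acid or preformed seeds. Adjusting the pH deals with the acidity, mass verification argues against substantial chemical modification, and the denatured aliquot keeps scattering from inflating our concentration. Starting micrographs would reveal abundant existing fibrils. Rare seeds could escape notice and shorten the lag, but we are not claiming an intrinsic nucleation rate.

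Then we come to the well itself. Thioflavin T can modestly influence assembly, while the plate coating, air interface and movement during readings can alter nucleation. These mainly affect timing, and the fibrils would still have formed under our stated conditions. Sealing limits evaporation, and the dye-only and protein-only wells cover dye drift and intrinsic signal.

On the grid, phosphate can precipitate a uranyl stain, and drying concentrates the protein. At 10 mM, ordinary grid rinsing usually handles the phosphate, and its granular or crystalline deposits look different from long protein filaments. The starting sample also goes through the same staining and drying, so preparation artefacts should appear at both time points. Nor could they explain the fluorescence rise in the plate.

I would go ahead as planned. If fluorescence rises after a lag and unbranched filaments appear by the endpoint, I am fairly confident that we can report amyloid-like fibril formation within two days under these conditions. The risk of both readouts misleading us together is low, and the term amyloid-like fits the strength of that evidence.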